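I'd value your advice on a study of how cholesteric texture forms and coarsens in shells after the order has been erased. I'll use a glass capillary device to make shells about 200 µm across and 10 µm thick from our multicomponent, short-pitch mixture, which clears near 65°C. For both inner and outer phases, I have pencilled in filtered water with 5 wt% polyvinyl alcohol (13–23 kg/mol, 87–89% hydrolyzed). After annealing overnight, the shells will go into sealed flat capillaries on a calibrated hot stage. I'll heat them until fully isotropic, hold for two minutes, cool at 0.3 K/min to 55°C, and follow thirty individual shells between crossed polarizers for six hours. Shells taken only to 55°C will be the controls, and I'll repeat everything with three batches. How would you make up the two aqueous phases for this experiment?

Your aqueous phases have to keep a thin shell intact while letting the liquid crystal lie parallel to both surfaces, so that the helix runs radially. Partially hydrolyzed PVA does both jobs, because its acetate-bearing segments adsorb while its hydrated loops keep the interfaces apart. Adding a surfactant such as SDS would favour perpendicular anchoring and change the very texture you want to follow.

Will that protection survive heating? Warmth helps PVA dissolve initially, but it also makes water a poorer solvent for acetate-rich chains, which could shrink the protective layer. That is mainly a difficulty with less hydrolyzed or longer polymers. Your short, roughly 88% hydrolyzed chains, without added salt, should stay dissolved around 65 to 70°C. Staying dissolved does not guarantee protection on the way back down, however. It has been found experimentally that short-pitch shells made with 5 wt% of this grade tend to burst within seconds of returning from the isotropic to the cholesteric phase. I could not have predicted that from the polymer's structure, and the mechanism remains uncertain. The remedy is equally empirical: PVA hydrolyzed to at least 98% keeps the shells intact, while merely lengthening the chains does not. Your experiment depends on exactly that cooling step, so you could end up with healthy controls at 55°C and no cleared shells to follow.

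Use 99+% hydrolyzed PVA of 85–124 kg/mol instead, which also preserves the parallel anchoring you want right up to clearing. Dissolve 2.5 g in 47.5 g of water at 90–95°C in a covered vessel, cool and filter it, and use that same 5 wt% solution inside and outside. The evidence for survival is qualitative and your mixture may differ, so film a few spare shells through clearing and cooling first. Once they come through whole, start the six-hour runs.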